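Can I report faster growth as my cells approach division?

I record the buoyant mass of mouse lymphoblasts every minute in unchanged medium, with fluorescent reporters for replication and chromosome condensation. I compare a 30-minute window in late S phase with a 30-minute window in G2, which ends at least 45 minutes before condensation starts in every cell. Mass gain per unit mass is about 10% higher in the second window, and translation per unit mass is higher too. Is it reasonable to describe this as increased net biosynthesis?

Best answer: Yes, that is a reasonable reading. Mass slopes need extra care when they cover early mitosis, because cells swell after entry and the accompanying solutes can be counted as growth. Your later window closes at least 45 minutes before condensation, so mitotic swelling has not begun in either interval. You have no need for a swelling inhibitor here.

Go ahead with the ordinary analysis. Fit a straight line to mass against time in each window, and divide the slope by that window's mean mass so that larger cells do not seem more active merely because of their size. Look at the residuals for jumps or curvature, and check your baseline for drift. Then divide the G2 rate by the late S rate for each cell, and report the mean ratio with a confidence interval that reflects variation between independent cultures.

Show the translation result next to it as supporting evidence. Keep the word "net" in your description, since weighing records what a cell retains and misses whatever it makes and then secretes.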